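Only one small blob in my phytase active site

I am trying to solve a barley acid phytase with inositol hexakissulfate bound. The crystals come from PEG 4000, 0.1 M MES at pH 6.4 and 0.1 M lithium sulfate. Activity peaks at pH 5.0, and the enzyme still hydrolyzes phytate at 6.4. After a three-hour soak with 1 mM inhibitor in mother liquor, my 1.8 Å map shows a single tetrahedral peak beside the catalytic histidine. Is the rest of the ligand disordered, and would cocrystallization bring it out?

That peak is probably free sulfate from your reservoir, and cocrystallizing in the same solution could give you the same map. Turnover of phytate at pH 6.4 does not show that its sulfated counterpart binds there. Such inhibitors can differ in potency by two orders of magnitude over 2.5 pH units.

Run inhibition curves at one substrate concentration from pH 6.4 to around 3, continuing past your activity optimum. Determine Km at each pH too. Assuming competition, Ki = IC50/(1 + [S]/Km), and [L]/([L] + Ki) gives a best-case occupancy at inhibitor concentration [L].

Keep growing crystals as before, but move them to the pH of strongest inhibition that they can stand. Make the soak from scratch with PEG, roughly 0.6 M buffer and nearly as much inhibitor as will dissolve. Leave out the competing lithium sulfate if possible. Try 10–25 minutes, stepping the pH gradually if crystals suffer. Your cryoprotectant needs identical pH, buffer and inhibitor levels.

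Only model the ligand when omit density covers all of it. This advice has a thin evidence base, so confirm the pH trend before committing your best crystals.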